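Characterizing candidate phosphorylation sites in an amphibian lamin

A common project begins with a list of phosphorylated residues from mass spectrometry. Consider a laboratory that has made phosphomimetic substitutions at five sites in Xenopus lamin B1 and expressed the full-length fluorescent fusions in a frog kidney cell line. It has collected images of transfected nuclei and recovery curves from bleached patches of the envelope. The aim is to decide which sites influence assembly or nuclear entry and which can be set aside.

No site should be set aside until it has been tested with and without the lamin's membrane anchor. Farnesylation of the C-terminal CaaX motif can keep a poorly polymerizing lamin at the envelope and restrict its movement. Images and recovery curves can thus look normal for the same misleading reason.

1. Prepare two versions of wild type and of every mutant, one with intact CaaX and one with the motif's cysteine replaced by serine. This step matters most. Include free fluorescent protein as a mobility reference.
2. Express them at similar levels in one cell line. Always use the wild type of matching background as the control, because unanchored lamins target the rim less well.
3. Score about 200 cells per construct at 24 and 48 hours, allowing time for nuclear accumulation. Call a cell nuclear or cytoplasmic if at least 75% of its signal lies there, and otherwise call it mixed.
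4. Bleach the rim, nucleoplasm and cytoplasm separately, comparing like compartments. Calculate the mobile fraction as (plateau − postbleach)/(prebleach − postbleach). For a circular spot of radius w and recovery half-time t, estimate the diffusion coefficient as w²/(4t).
5. Incubate purified protein at 0.1 mg/ml in physiological buffer for one hour, then centrifuge at 12,000 g for 20 minutes. Compare the soluble fraction with those of wild type and a known nonpolymerizing mutant. Remember that aggregates pellet as well as filaments.

A defect found only without farnesylation suggests that the anchor normally compensates for it. Cytoplasmic accumulation may mean either poor import or poor retention, and endogenous lamins can conceal defects in both backgrounds. Where only intact constructs were examined, report that no difference was detected in the farnesylated protein and that anchoring could hide one.

Support for this masking is narrow, resting on a single mutant of a fly B-type lamin. The paired constructs are how to find out whether a frog lamin behaves similarly.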